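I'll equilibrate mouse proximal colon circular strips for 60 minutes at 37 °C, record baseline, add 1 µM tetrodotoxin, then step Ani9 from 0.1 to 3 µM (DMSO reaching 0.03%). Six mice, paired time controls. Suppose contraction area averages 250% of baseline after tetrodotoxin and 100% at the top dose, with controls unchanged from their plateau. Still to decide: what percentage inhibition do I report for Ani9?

The percentage depends on which state Ani9 is acting upon. Tetrodotoxin removes ongoing inhibitory nerve activity, raising contraction area from 100% to 250% of the original baseline. It is still present when Ani9 is added, so the tetrodotoxin plateau is the proper reference. Comparing the top dose with the original baseline would suggest no inhibition, but that compares strips with and without neural restraint, and this difference does not cancel.

Elapsed time also separates the plateau from the final reading, so fading contractions could be mistaken for a drug effect. The paired controls address this directly. They remain at their plateau, leaving no appreciable rundown to subtract.

Solvent is the other difference, and it is accounted for only if the time controls receive matching DMSO. If they do, their stability settles the matter. If they do not, 0.03% is still only about 4 mM, below the 0.1% routinely tolerated in smooth muscle baths. It would have to remove more than half of the activity to explain the result, whereas its likely effect is a few percent at most. That is not a credible explanation for this fall.

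The figure to report is (250 − 100)/250, or about 60% inhibition of contraction area at 3 µM Ani9, relative to the tetrodotoxin plateau. Calculate it for each strip against its own plateau, then summarise across the six mice, which may give a slightly different value from the ratio of group means. The time-control correction is effectively nil. Describe it as inhibition at the highest concentration tested, since it need not be the maximum. The return to 100% means that 40% of the plateau activity remains, and does not show that Ani9 specifically reversed the action of tetrodotoxin.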